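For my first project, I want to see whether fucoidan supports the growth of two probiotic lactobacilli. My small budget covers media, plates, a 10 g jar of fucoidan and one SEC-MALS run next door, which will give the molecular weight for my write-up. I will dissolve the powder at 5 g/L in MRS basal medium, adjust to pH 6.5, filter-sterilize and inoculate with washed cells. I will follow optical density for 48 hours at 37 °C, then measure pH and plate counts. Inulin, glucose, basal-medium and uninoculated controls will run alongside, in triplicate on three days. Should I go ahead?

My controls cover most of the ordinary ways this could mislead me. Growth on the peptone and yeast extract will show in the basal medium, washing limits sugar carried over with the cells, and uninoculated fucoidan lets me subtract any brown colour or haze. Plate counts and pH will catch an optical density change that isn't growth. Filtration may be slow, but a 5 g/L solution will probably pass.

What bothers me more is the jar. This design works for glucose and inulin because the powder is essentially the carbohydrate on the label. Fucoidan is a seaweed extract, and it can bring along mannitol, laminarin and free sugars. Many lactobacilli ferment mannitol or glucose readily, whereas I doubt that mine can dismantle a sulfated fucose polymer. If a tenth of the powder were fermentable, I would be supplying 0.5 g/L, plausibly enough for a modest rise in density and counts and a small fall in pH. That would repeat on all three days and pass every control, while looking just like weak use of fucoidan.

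Before I worry about a tenth of the powder, what tells me that the rest is fucoidan? So far I have only the label. SEC-MALS measures size, and a glucose polymer could give a respectable peak and survive dialysis too. If the jar held mostly something else, both growth and lack of growth would be credited to the wrong substance. I have no idea how likely that is, but my whole project rests on this one purchase.

Fucoidan is defined by fucose and sulfate, so those are what I need evidence of. I will hold the cultures and ask the supplier for measured sugar composition and sulfate content for my exact lot, including glucose and mannitol. If they have none, I will spend the SEC-MALS money on those analyses. Substantial fucose and sulfate, with little fermentable material, will let me proceed as designed. If either is missing, I will replace the jar, and if other sugars dominate, I will treat it as a mixture.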